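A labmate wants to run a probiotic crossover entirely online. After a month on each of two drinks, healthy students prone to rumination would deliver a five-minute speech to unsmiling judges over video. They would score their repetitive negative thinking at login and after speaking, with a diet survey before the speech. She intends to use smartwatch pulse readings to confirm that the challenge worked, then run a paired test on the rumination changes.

Her analysis assumes that the second speech still provokes rumination, which a watch cannot show. With the in-person Trier interview and arithmetic test, healthy young high ruminators still have a pulse response six weeks later. Yet reliable rumination increases, measured from a rest before control tasks and real or sham brain stimulation, shrink from roughly 40% to virtually none. Carry-over of that pattern to video speeches is an open question, but it would undermine half her sessions.

She should pilot both calls, taking ratings after seven-minute rests at login and after speaking, and also just before speaking. For each baseline, she should divide change by SD × √(2 × (1 − r)), keeping baseline standard deviation and reliability constant between calls, then count values above 1.96 and below −1.96 separately.

Similar rises support the crossover, with order modelled. A rise solely from the pre-speech rating calls for reporting both comparisons. If only call two lacks a mean rise from both baselines, with increases near the chance rate of 2.5%, she should repower for parallel groups giving one speech.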